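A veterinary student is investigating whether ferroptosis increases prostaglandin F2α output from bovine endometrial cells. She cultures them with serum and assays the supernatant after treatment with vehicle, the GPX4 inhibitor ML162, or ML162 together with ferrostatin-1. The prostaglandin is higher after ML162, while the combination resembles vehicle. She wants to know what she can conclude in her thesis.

Healthy cells make prostaglandins too, and ferrostatin-1 can reduce that resting output.

**1. Why does matching vehicle fail to prove dependence?**

Imagine that ML162 doubles output by an unrelated route and ferrostatin-1 halves it in every cell. The combination would equal vehicle although the doubling remained intact. Only cells given ferrostatin-1 alone can reveal whether such suppression occurs in her cultures.

**2. How should she judge the rescue?**

She should run vehicle (V), ML162 (I), ferrostatin-1 (F) and the combination (IF) together, tracking cell number and death. After confirming that F is quantifiable, she compares I/V with IF/F through the interaction in a two-way ANOVA on logged concentrations, reporting confidence intervals. Dependence is supported when IF/F approaches one and falls clearly below I/V. Comparable ratios leave the question open. If F matches V, the ordinary interpretation applies.

**3. What shows that the cells added prostaglandin to the medium?**

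I must exceed both V and identical medium incubated equally long without cells. Serum supplies oxylipins that live cells remove, so exceeding V alone could reflect lost consumption.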